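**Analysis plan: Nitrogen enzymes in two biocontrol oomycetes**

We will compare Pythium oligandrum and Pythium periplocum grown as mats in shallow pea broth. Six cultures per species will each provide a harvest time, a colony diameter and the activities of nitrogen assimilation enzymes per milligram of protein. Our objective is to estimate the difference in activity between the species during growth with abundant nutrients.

**Rationale.** Continued growth will not qualify a sample as well fed. In shallow rye broth, Phytophthora infestans, Phytophthora mirabilis and Pythium ultimum keep growing despite using about half the free amino acids by 20% coverage and nearly all by 80%. Comparable depletion could confound our estimate, but our species and medium require their own calibration.

**Calibration.** A pilot will sample around 20% coverage to locate the point at which each species leaves about half. Harvests will be scheduled there.

**Measurement.** Broth from every harvested culture will be deproteinized with sulfosalicylic acid and run on an amino acid analyzer. We will divide its concentration by that of uninoculated broth from the same batch, and report both values by species. Low values will indicate depletion without establishing starvation.

**Eligibility.** Our 40–70% window is a working choice, and this staging has not been shown to improve on time or size alone. Before examining enzyme activities, we will exclude cultures outside the window and replace overly depleted ones with earlier harvests. Only eligible cultures will enter the primary comparison.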